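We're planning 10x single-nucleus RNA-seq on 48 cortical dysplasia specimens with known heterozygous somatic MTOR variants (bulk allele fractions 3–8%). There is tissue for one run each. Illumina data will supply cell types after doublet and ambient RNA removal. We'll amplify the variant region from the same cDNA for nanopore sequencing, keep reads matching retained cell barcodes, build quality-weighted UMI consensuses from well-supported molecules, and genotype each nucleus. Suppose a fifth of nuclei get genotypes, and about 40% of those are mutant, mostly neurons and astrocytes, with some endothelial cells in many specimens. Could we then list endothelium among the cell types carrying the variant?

Let's begin with the numbers. Heterozygous allele fractions of 3–8% imply that 6–16% of cells carry the variant, and with only one or two molecules per nucleus we would miss many carriers. Calling 40% mutant is therefore surprising. Preferential recovery of RNA-rich mutant neurons could contribute, but 40% of a fifth is 8% of all nuclei. Unless our pieces are much richer in lesion than the bulk samples, we would have detected at least half of all carriers while genotyping only a fifth of the nuclei.

Could these be nanopore errors? Well-supported UMI consensuses should remove most random errors, and doublet filtering reduces mixed nuclei. But a correct sequence gives us a genotype only if the molecule came from the nucleus whose barcode it bears. Homogenizing brain releases abundant neuronal and glial RNA, which enters droplets and acquires valid barcodes and UMIs. Our ambient correction adjusts the Illumina count matrix, leaving those molecules in the cDNA we amplify. They pass both the barcode match and the consensus filter, as can early PCR chimeras.

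Endothelial nuclei contain relatively little RNA, so one stray molecule could decide their genotype. Recurrence across specimens offers little reassurance, because every preparation has the same source of contamination. Ambient RNA need not explain the whole 40%, but could readily explain a few endothelial calls. Moreover, endothelium is mesodermal, whereas neurons and astrocytes are neuroectodermal. Sharing a variant would require a very early mutation, which is possible but unexpected in many cases of a focal cortical lesion.

The risk of false assignment is too high to list endothelium on this result. With one run per specimen, we should retain the nanopore reads from empty droplets and test whether endothelial mutant counts exceed each specimen's expected background. Only if they do, and the variant is confirmed in DNA from endothelial nuclei sorted from a reserved aliquot, would we add them to the list.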